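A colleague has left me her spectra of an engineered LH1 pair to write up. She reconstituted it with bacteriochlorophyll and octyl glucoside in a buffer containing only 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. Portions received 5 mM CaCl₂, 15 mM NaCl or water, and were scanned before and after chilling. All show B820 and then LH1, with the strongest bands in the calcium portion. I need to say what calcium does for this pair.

Is there any reason not to take these spectra at face value? Calcium can look essential when a salty buffer suppresses the weak assembly that an engineered pair would otherwise manage alone. That can happen around an ionic strength of 0.06 M, although the figure is only a rough guide. Her recipe contains 14 mM Tris hydrochloride, and the free base is uncharged, so it comes to roughly 0.015 M. That is already as low as I would go, and calcium-free assembly is plainly visible. There is no reason to redo this in another buffer.

I will do the ordinary analysis. For each portion, I will subtract the baseline and express the B820 and LH1 bands relative to free pigment. Dividing the calcium values by the water values gives the fold changes, and the NaCl portion supplies the same comparison at matched ionic strength. Peak positions go in their own column, since yield can rise without a shift.

My conclusion will be that calcium enhances assembly of this pair, with the fold changes and ionic strengths stated.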